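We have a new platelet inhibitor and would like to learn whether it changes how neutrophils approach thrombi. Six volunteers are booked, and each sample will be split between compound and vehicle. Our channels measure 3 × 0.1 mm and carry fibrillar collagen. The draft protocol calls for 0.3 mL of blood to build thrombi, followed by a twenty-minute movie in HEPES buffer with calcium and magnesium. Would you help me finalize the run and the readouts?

Budget 0.9 mL of blood per run, plus dead volume, and keep it flowing throughout the movie. In buffer, even with calcium and magnesium, healthy neutrophils slow and lose their upstream preference, probably because the attractant comes from thrombi that are still growing. Your vehicle arm would have no directional response left to inhibit.

1. Use hirudinated blood within three hours, labeled directly with 1 µM DiOC6 and 2 µg/mL Hoechst.
2. Perfuse at 100 s⁻¹. For your width w and height h, Q = γwh²/6 gives 30 µL/min.
3. Allow ten minutes for thrombi to form, then film for twenty at the same rate.
4. Outline thrombi at successive times and exclude rolling cells. Measure crawling speed, step angles to the flow and distance to the nearest thrombus edge.
5. Compare each donor's distances with equally many randomly placed tracks matched in length and speed.

Verify upstream bias and proximity in the vehicle arm first. Then examine direction closely, since platelet inhibition can remove it without changing speed. Keep your buffer protocol as a separate negative control.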